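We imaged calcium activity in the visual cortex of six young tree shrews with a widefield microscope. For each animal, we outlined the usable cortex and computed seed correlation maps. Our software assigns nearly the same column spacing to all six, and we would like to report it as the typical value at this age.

Write each map as C = M(b + p), where M is the outline mask, b is shared correlation and p is any columnar pattern. Wavelet transforms are linear, so W[C] = bW[M] + W[Mp]. Even when p = 0, the mask's edges supply a best wavelength, and similar outlines supply similar answers.

Therefore, fill each shrew's outline with a constant and repeat the identical fit. Test the paired real-minus-uniform differences across animals. Report a spacing only if the estimates differ and patches visibly repeat. Otherwise, spacing remains unestablished, although columns may exist.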